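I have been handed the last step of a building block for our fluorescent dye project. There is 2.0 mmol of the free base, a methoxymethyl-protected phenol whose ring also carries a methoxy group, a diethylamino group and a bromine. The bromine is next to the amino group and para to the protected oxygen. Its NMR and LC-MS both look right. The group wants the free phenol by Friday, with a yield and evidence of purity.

My first thought is methanolic HCl, but I should look at the ring I will be making. The new hydroxyl and the amino group both feed electron density to the carbon bearing bromine. Acid can probably protonate that carbon and let halide carry the bromine away: ArBr + HX ⇌ ArH + BrX. With chloride, that creates a chlorinating mixture, so I could get both the debrominated phenol and an aryl chloride that is hard to separate.

The choice that matters most is therefore the counterion, ahead of time or temperature. With HBr, the released halogen is Br₂, which can restore my product. Here is what I will do.

1. I will dissolve the 2.0 mmol in 20 mL of dry methanol and cool it to −60 °C.
2. In the hood, I will add 0.60 mL of acetyl bromide, about 4 equivalents. It must go in slowly because HBr forms exothermically.
3. I will stir cold for 30 minutes, then at room temperature for about 12 hours, and confirm conversion.
4. I will evaporate under vacuum and keep the hydrobromide, with no aqueous workup.

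Having the free base helps, since a hydrochloride would bring chloride back in. I will also leave out electron-rich scavengers, which could trap bromine permanently.

Proton NMR cannot settle purity, because the chloride would have the same aromatic splitting. I will search the crude LC-MS for a 3:1 pair 44 units below the product's ⁷⁹Br ion, and for a halogen-free ion 78 units below it. The product itself should show a 1:1 pair. The aniline can hold HBr, so I need halide or elemental analysis before quoting a yield.

The mechanism is unproven and the precedent is narrow, so I will take a small portion through first, with the amounts scaled down.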